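Clone after clone of immortalized macrophages, edited to remove the kinase WNK1, tends to retain a working copy. Cells that lose both copies probably trigger an inflammatory death pathway and vanish before anyone screens them.

Wrinkly Pseudomonas fluorescens mutants, which make excess biofilm matrix, likewise give many smooth colonies after brief culture, probably through mutations that cut the expense. Both procedures reward cells that avoid the intended burden.

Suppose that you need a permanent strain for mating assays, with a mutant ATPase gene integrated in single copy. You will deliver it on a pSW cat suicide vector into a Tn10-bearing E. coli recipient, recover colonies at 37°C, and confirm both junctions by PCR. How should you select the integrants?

Here too, you see only cells that manage to grow under pressure, so rare helpful changes can dominate the harvest. The selection plate acts as the cloning step did, and you could bank an altered strain believing it to match your design. Unlike a smooth colony, it may look normal, and its junctions will be correct.

Chloramphenicol can select integrants with IS10, supplied by Tn10, just upstream of cat, where it probably improves resistance. This adds 1.3 kb without disturbing the insert.

1. Confirm that about 10 µg/ml suppresses the recipient, raising the dose only as needed.
2. Use that dose in all plates and broth, instead of 25–40 µg/ml.
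3. Screen plenty of colonies by PCR across the cat promoter. Even at the low dose, most may carry the insertion.
4. Sequence a product of the designed size, and freeze that clone with minimal passage.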